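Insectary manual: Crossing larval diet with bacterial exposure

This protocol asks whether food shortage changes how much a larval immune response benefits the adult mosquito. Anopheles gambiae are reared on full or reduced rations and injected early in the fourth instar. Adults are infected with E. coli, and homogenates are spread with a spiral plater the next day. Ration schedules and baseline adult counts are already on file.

The customary choice is a heat-killed inoculum, which prevents carryover but can also erase the benefit you hope to compare. Both diets would then show nothing.

1. Within each ration, inject about 34,000 colony-forming units of live, tetracycline-sensitive laboratory E. coli in 69 nL. The stimulus seems to need to remain through pupation. In normally fed mosquitoes, expect adult loads to drop by over half.
2. Plate each inoculum, because turbidity does not guarantee dose.
3. Add untreated, sterile LB and heat-killed groups to separate wounding and dead cells from infection.
4. Give another group 1 µm carboxylate-modified beads at 0.2% solids in PBS. Support for persistence is slim, and protection by these undegradable particles would strengthen it in your colony.
5. Challenge five-day-old adults with tetracycline-resistant E. coli and plate on tetracycline after 24 hours. This removes carryover from the counts while preserving the stimulus.
6. Plate unchallenged adults without antibiotic and count their hemocytes, since lingering bacteria or raised counts indicate transstadial activation instead of strict priming.
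7. Estimate the diet-by-treatment interaction with sex in the model, because males carry more bacteria.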